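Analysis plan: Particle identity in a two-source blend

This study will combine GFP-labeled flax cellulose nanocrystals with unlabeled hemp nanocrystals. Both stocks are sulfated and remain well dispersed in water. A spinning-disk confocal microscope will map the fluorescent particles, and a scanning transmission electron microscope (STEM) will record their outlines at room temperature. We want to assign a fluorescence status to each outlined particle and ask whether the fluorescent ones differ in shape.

**Rationale.** Every assignment requires particles to hold their positions between instruments, so we will deposit them in 1% gelatin. Even crystals that are stable in suspension can travel and aggregate as a grid dries, and fiducial registration cannot correct particles moving separately. Starting with a dry grid would greatly weaken GFP, and starting with STEM would damage the sample. Gelatin maintains position, separation and fluorescence while allowing electron imaging.

**Preparation.** Flax crystals at 0.002 mg/mL will be labeled with 0.05 mg/mL GFP-fused carbohydrate-binding module for 30 minutes at room temperature. We will mix the blend, also at 0.002 mg/mL, 1:1 by mass with 2% gelatin, hold it at 45 °C for 15 minutes and cool it to room temperature. Each Formvar/carbon finder grid will receive 5 µL and be blotted after 2 minutes.

**Acquisition.** Confocal imaging will follow promptly, using air objectives and GFP settings. We will map landmarks at low magnification and select spots inside grid openings, away from background at the bars. Once dry, grids will go to STEM unwashed and unstained, and we will relocate those spots.

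**Analysis.** A field will qualify only when its pattern of neighboring particles is recognizable in both images. STEM will determine whether a spot contains one crystal, because the optical resolution is about 200 nm at best. Overlapping spots will prompt dilution, and weak electron contrast will prompt more thorough blotting.

**Controls and limits.** We will image gelatin alone for background. Dimensions will come from separate, negatively stained grids without gelatin, since lengths may read greater in gelatin. The approach has little validation, so we will measure leftover position errors for our materials and instruments. We will not equate fluorescence with plant source without further controls, because some labeled crystals may go undetected and free probe may bind hemp.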